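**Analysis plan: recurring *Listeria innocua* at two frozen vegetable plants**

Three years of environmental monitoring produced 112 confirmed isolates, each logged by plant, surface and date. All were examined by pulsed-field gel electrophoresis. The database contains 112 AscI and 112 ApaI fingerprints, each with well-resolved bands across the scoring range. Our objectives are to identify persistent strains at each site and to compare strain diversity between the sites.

**Choice of approach.** We will use conventional two-enzyme pulsotypes. This approach becomes biased when particular *L. innocua* clones yield no usable ApaI pattern, because demanding a complete pair then removes those clones, including any long-term residents. Here the number of readable fingerprints for each enzyme equals the number of isolates recovered. The requirement excludes nothing, and no repeat digests or additional typing categories are needed.

**Typing.** Fingerprints will be compared using Dice similarity with 1.5% position tolerance and clustered by UPGMA. Isolates will share a pulsotype when they are indistinguishable with both enzymes. Borderline matches will be inspected on the original images.

**Persistence.** A pulsotype will count as persistent if it is recovered from the same plant on dates at least six months apart. We will report its time span and the surfaces involved, acknowledging that repeated entry on incoming vegetables could give the same picture.

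**Diversity.** Simpson's index will be calculated from pulsotype counts for each plant and presented with the number of isolates from that plant.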